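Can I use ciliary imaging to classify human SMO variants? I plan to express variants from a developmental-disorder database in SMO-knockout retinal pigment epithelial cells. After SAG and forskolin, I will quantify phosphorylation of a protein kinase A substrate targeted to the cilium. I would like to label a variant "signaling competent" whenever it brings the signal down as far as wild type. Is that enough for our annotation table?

No, you also need GLI1 mRNA. A variant can pass your test and still fail to drive transcription: W622A/R632A/R633A does so in SAG-treated mouse fibroblasts with inducible SMO. Other inactive mutants, such as A635S, do show weakened suppression, so neither assay predicts the other reliably. Whether the split occurs in your epithelial cells is open, and labs don't all get the same result. Check by measuring both, with and without SAG, alongside knockout and wild-type cells. Put both in the table, and reserve "signaling competent" for variants that induce GLI1.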